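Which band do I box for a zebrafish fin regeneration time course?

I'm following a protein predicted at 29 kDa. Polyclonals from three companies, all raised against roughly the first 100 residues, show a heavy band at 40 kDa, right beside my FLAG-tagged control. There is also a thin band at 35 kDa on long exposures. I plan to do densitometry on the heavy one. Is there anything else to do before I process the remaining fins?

Test both bands first. Your antibodies cover one region, so all three could bind the same abundant, unrelated protein. FLAG can also slow migration more than its mass predicts, so the thin band could be yours.

Express tagged and untagged versions beside an empty-vector control, and take the untagged product as your position reference. Then blot equal amounts of wild-type and verified knockout or knockdown fin, using all three antibodies plus a C-terminal one. Box the band that weakens on depletion, appears with antibodies against both ends and matches the untagged protein, however faint it is.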